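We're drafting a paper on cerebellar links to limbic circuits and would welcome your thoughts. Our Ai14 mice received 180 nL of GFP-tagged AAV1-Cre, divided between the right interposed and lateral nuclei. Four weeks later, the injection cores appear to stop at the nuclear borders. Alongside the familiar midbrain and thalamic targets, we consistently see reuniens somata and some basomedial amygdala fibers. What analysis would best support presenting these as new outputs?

Your claim depends most on the right parabrachial nucleus, which supplies both regions. It wraps around the superior cerebellar peduncle, the likely path by which virus escapes an apparently contained injection. A little Cre switches Ai14 fully on, and the same escape can happen in every surgery, so neither bright targets nor reproducibility establishes their source.

1. Image that entire nucleus, including the external lateral part, and check the adjacent vestibular and cochlear nuclei.
2. Keeping acquisition settings fixed, compare parabrachial nuclear GFP against the core and ventrolateral thalamus. Weak signal is expected from cerebellar input, but cells rivaling the core were probably infected directly.
3. Remove animals with substantial parabrachial infection or robust labeling of its pathways. No cutoff has been validated, so state yours.
4. Record trace infection in the remainder and see whether the limbic labeling rises with it.
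5. Describe both regions as unresolved, possibly reflecting leakage, until retrograde injections there label the interposed or lateral nucleus.

Finding leakage would not disprove these projections, and your independently established targets still stand.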